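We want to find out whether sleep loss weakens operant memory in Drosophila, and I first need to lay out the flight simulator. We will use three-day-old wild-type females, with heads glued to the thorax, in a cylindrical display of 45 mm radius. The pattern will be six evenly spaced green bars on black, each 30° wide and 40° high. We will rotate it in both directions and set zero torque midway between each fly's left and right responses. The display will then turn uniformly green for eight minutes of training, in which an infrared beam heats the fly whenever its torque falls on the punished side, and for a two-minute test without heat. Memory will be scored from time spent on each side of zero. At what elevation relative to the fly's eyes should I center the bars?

The obvious choice is to center the bars at eye level, where they would span 20° above and below the horizon and drive a strong yaw response. Their only job is to locate zero torque, so what matters is whether anything about them displaces that zero or carries over into training.

Six evenly spaced bars give a period of 360°/6 = 60°, far coarser than the roughly 5° spacing of the ommatidia, so aliasing will not reverse the response. Fixation of individual bars should add no consistent bias, because the pattern is symmetric and turns both ways. Nor can the bars become landmarks for heat, since they disappear before training.

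The bars are also objects, however. Flying flies approach tall stripes and avoid short ones, and these are fairly squat. Any avoidance should nevertheless be mirrored between the two directions, changing the size of the responses rather than their midpoint. A motion aftereffect would not cancel in the same way, since one direction must come last, and it could briefly bias early training.

Gluing the head is less neutral than it looks. It prevents the fly from correcting its gaze, so the eye's equator lies wherever the glue and tether put it, which need not be the arena's horizontal. Yet a pitched head sees the ring of bars too low in front and too high behind, or the reverse, and raising or lowering the whole ring cannot remove that tilt. It is a mounting problem. Likewise, sleep loss might weaken optomotor responses, but an equal reduction on both sides leaves the midpoint unchanged and favors no other elevation.

Finally, the torque meter and holder obstruct the view above the fly, while moving the pattern far up or down the cylinder foreshortens it. Neither argues for leaving the horizon.

Center the bars at 0° elevation, level with the eyes. Each edge then lies 45 mm × tan 20° ≈ 16.4 mm above or below eye height. Clear, roughly mirror-symmetric responses and a usable zero are expected, with high confidence. Glue every head straight and at the same natural pitch, and balance the last rotation direction against the punished side within both sleep groups.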